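When does a sample stop reacting? Consider the precursor of urokinase, an enzyme that helps dissolve clots. Leave it in the refrigerator for weeks and its activity grows, probably because a little active enzyme cuts and activates more. You could easily attribute that activity to the uncut precursor.

Or take single ribosomes purified from certain bacteria. By the time you see them in the electron microscope, many can be paired, probably because a pairing protein catches free partners after separation. Your supposedly pair-free control contains pairs. The chemistry differs, but each tube's label describes a state that its contents have left.

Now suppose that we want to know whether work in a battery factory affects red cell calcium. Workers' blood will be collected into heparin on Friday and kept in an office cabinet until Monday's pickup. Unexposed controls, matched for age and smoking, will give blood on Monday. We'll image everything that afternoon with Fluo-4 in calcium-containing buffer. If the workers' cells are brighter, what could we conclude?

Look at the weekend. Like the enzyme and the ribosomes, those cells have both the means and the time to change. They use up glucose and lose ATP, and probably become worse at keeping calcium out. Their later state can be a brighter cell, so we might blame the factory for what happened in the cabinet.

Cold doesn't suffice for urokinase, but here it helps, even though it slows the calcium pumps. What counts is the cells' condition on reaching the assay buffer. So draw both groups on the same day into citrate-phosphate-dextrose-adenine, or CPDA, which feeds the cells. Chill promptly, transport together at 4°C, and measure within 72 hours. Reports from different laboratories conflict, so first read a few donors from each group fresh and then daily, and allow only delays that shift the signal much less than the exposure effect you hope to detect.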